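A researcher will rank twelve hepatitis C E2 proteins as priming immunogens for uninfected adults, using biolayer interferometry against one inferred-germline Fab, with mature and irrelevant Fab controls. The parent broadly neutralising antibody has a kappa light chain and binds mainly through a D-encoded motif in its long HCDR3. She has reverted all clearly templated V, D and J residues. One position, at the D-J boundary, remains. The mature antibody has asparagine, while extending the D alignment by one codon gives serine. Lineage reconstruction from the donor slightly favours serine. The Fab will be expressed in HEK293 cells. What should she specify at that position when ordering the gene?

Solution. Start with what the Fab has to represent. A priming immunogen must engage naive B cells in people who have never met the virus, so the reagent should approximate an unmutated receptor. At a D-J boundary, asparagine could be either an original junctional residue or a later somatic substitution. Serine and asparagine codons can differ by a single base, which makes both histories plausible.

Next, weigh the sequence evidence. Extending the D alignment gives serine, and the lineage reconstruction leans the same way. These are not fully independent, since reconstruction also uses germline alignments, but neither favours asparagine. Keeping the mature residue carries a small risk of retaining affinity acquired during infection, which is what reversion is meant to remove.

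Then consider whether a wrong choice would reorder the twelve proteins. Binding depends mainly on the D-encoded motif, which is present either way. However, a boundary residue could alter how the long loop presents that motif, and different E2 proteins need not tolerate the change equally. The choice should therefore reflect the people being immunised. Alignment and lineage describe one recombination in one donor, whereas each recipient makes new junctions by trimming, nucleotide addition and joining to J. The commonest residue there could be neither serine nor asparagine, and an unusual one risks promoting an immunogen that few naive cells recognise.

She can settle this before ordering by searching deep heavy-chain repertoires from several unexposed people. The pattern should run from the D motif through the J-encoded end of HCDR3, with spacing preserved and a wildcard at this position, starting with loops of her antibody's length. She should tally all twenty residues, counting each clonotype once per donor, and confirm that the leader recurs across donors.

She should specify that most frequent residue, even if it seems likely to weaken binding. Its identity cannot be read from the evidence she has now.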